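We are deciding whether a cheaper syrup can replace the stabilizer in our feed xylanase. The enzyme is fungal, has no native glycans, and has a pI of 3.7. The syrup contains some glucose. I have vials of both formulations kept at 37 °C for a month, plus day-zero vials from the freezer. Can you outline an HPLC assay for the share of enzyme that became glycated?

Your day-zero vials are the key to a trustworthy boronate separation. With such an acidic enzyme, conventional loading conditions (250 mM ammonium acetate, sometimes with magnesium) can produce a large bound peak from sugar-free molecules and blur your comparison.

1. Isolate the enzyme from the syrup by size exclusion.
2. Equilibrate a boronate column with plain 100 mM ammonium acetate, pH 8.6.
3. Elute with that buffer plus 400 mM sorbitol, confirming that extra sorbitol recovers no more. Skimping here can hide glycation.
4. Try higher and lower acetate concentrations on day-zero and aged vials. Settle where day-zero binding is smallest and injections remain consistent. Support for 100 mM is limited to one enzyme and column type.
5. Compute bound area / total protein area at 280 nm after subtracting a blank, and present day zero next to each formulation.
6. Verify by intact mass that the flow-through holds little +162 Da protein. Inspect the eluate for unglycated forms too, since a storage-induced −18 Da variant can bind, and day-zero subtraction will not remove its contribution.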